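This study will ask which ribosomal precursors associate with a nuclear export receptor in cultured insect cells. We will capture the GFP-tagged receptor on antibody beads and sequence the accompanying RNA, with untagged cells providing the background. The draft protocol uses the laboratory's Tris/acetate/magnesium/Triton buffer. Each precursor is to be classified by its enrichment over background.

No precursor will be scored as absent until the preparation recovers both the receptor and known cargoes. In budding yeast, this kind of buffer works for ordinary assembly factors yet can leave the exportin Crm1 without detectable pre-ribosomes. Yeast Crm1 recovers 35S, 27S and 20S pre-rRNAs in phosphate/NP-40 buffer with no Ran added. The insect receptor may share this sensitivity.

1. We will designate established cargoes of the receptor as positive controls.

2. Tagged and untagged cells will be lysed in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide.

3. Each extract will be divided between the draft buffer and the full phosphate formulation: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate, protease inhibitors and 0.2% NP-40 Alternative.

4. Reactions will combine 250 µl of extract (15 A260 units) with 500 µl of buffer containing 600 U/ml RNase inhibitor, at 0.2% final detergent. Binding to 25 µl of anti-GFP beads will last two hours at 4°C, followed by four washes in the matching buffer.

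5. One fifth will be immunoblotted for the receptor, and four fifths will supply Northern blots. An early assembly factor, the Pwp2 homologue, will be processed alongside to assess selectivity.

6. Cargo enrichment over untagged samples will be compared at similar receptor recovery. Samples containing receptor without known cargo will be classed as uninformative. Signals obtained in EDTA will count as association only, and work requiring intact particles will retain magnesium.

Sequencing will proceed in the draft buffer if it enriches the known cargoes, or in phosphate if only that buffer does. If neither passes, library preparation will be postponed.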